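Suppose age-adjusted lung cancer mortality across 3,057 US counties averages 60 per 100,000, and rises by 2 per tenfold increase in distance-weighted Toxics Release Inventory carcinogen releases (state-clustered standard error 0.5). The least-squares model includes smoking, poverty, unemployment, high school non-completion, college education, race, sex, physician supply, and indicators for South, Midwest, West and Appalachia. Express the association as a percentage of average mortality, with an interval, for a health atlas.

Dividing 2 by 60 gives 3.3% of average mortality per tenfold increase in releases. The 95% interval is about two standard errors either side, or 1.0 to 3.0 deaths per 100,000, which corresponds to 1.7% to 5.0%.

Poverty, education and region overlap with one another and with industry, so one might wonder whether the model can separate their contributions. However, correlation among the adjustment variables mainly blurs their own coefficients, which the atlas is not reporting. Their correlation with exposure does reduce the precision of its coefficient, but that loss is already included in the standard error of 0.5. If exposure could not be distinguished from the other predictors, its interval would be very wide. Here the estimate is four standard errors from zero, even allowing for clustering within states.

The simple conversion holds, and the atlas can say: "After adjustment for smoking, socioeconomic and demographic factors, physician supply and region, tenfold higher distance-weighted carcinogen releases were associated with county lung cancer mortality higher by 3.3% of the average rate (95% confidence interval 1.7% to 5.0%)."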